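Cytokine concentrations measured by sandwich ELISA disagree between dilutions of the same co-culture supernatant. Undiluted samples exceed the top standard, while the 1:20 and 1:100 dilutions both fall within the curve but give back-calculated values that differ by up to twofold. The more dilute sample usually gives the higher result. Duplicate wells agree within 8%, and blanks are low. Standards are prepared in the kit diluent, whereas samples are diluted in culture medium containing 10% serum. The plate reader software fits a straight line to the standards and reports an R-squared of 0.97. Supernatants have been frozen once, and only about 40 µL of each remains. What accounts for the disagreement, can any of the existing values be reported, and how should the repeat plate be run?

The straight-line fit is the likeliest cause. ELISA curves are sigmoidal, and an R-squared of 0.97 can hide twofold errors near the ends. Mismatched diluents may add bias, and supernatant interference could also explain higher results at greater dilution.

Refit the existing absorbances with a four-parameter logistic curve, checking that standards back-calculate to 80 to 120% of nominal. Values are provisionally usable where both dilutions fall within that validated range and agree within about 20%, and reportable once you've excluded a diluent effect. Don't report undiluted readings or average discordant pairs.

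For the repeat:

- Use one diluent for standards, samples and blanks, following the kit's recommendation for supernatants. Add a second curve in the other diluent to see whether the first plate is salvageable.
- Thaw on ice, mix and spin. Put 15 µL into 585 µL for 1:40, then dilute twofold to 1:320 using 300 µL transfers. This covers duplicate 100 µL wells and leaves about 25 µL.
- Spike a few diluted samples with standard, expecting 80 to 120% recovery.

Report the mean of the in-range dilutions that agree. If values still climb with dilution, interference is likely, so dilute further and use the plateau.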